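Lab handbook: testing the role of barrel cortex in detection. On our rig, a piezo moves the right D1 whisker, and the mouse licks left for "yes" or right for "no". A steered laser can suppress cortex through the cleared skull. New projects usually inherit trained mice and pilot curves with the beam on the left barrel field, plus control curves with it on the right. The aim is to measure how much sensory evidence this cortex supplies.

The control curves also come from silencing a single hemisphere. That can promote "yes" ipsilaterally, just as it promotes "no" contralaterally, widening the gap between curves.

1. Map D1 in each hemisphere so that the targets are equivalent.
2. Run contralateral, ipsilateral and bilateral silencing, because the last can cancel the bias. An untested starting allocation is 12% each, 10% off-brain light and 54% laser-off. Include zero amplitude throughout to expose guessing.
3. Alternate the beam rapidly between two spots, blanking during travel. Place one off the brain on unilateral trials to equalize dose, and verify suppression by recording.
4. Regress choice logistically on amplitude per condition, since threshold mixes bias (intercept) with sensitivity (slope).
5. Check that intercepts and false alarms move oppositely on unilateral trials and return to laser-off values bilaterally. Evidence is limited and varies among labs, so never assume this.
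6. If so, report the bilateral slope loss, which unilateral fits can miss. Plan enough mice for a small effect.
7. Swap ports in some mice, because decision bias follows meaning and motor bias follows direction.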